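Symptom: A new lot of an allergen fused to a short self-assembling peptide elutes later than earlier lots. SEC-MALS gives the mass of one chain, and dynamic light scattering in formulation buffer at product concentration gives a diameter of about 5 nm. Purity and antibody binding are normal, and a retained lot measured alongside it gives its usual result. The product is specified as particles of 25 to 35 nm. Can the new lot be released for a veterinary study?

Hold the lot, because it fails the particle specification. Two methods agree that it is unassembled, one of them under the actual formulation conditions, and the normal result for the retained lot argues against an instrument fault.

A monomeric reading deserves more latitude during early candidate selection, when the only question is which fusion raises the best antibody response. Fusions with no detectable particles can still be good immunogens, and discarding them on size can lose a useful design. This product, however, is already defined as a particle of a stated diameter. Sizing directly tests that requirement, so receptor dissociation measurements, lymph node imaging or good titers could not make the lot conform.

Follow the normal procedure for an out-of-specification result. Confirm the measurement on a fresh aliquot, and check intact mass for loss of the peptide. Review pH, salt, protein concentration and the assembly step against the batch record. Correct the cause, then remake the lot or reprocess it by an approved procedure. Release it only when it meets the size range and all other specifications.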